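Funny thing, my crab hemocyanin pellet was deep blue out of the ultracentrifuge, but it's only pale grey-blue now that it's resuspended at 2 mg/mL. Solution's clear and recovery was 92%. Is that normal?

Yes, that's normal. Oxygenated hemocyanin absorbs only weakly in the visible, so 2 mg/mL looks pale grey-blue, whereas the pellet is roughly a hundred times more concentrated. A clear solution and 92% recovery point to a good prep, so carry on.

If you need to confirm oxygen binding, dilute an aliquot about fourfold in air-saturated buffer and read it at 280 and 340 nm. An A340/A280 ratio near 0.2 is typical of fully oxygenated protein. If it's much lower, swirl gently in air and reread, since deoxygenated hemocyanin recovers while copper-depleted protein doesn't.

Store it at 4 °C near pH 7.5, with 5 to 10 mM calcium in a phosphate-free buffer to keep it assembled. Avoid EDTA, and add around 20% sucrose if you need to freeze it.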